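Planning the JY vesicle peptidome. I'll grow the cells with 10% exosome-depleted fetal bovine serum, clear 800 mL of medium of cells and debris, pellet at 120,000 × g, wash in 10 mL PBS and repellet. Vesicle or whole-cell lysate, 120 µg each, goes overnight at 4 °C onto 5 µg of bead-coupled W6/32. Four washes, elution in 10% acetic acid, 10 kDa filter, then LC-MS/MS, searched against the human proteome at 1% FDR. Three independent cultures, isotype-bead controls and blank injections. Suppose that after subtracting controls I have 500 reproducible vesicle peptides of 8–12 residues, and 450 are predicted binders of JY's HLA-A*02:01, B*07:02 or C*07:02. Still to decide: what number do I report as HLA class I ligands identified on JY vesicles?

Our instrument sees peptides released from whatever the beads retained, so let's ask what else could supply them. W6/32 can recognise bovine class I, and depleted serum is not perfectly clean. Isotype beads would miss that contribution. However, bovine material would have to survive depletion and washing, yield sequences matching human proteins, and fit JY's motifs. A few conserved peptides might manage it, but hundreds are unlikely against such an HLA-rich line.

Could we just be seeing degradation fragments? Without real HLA ligands, we would expect ragged lengths and only a small minority of predicted binders. We have 90% fitting the three allotypes after control subtraction, and a 1% FDR implies only roughly five false matches.

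Soluble HLA should largely stay in the supernatant through two spins. Some other membrane material can co-pellet, so "vesicles" here means our washed 120,000 × g fraction, without implying pure exosomes.

We report 450 HLA class I ligands from the JY vesicle preparation, assigned by binding prediction, out of 500 reproducible peptides of 8–12 residues. We list the other 50 as unassigned, since some may be real ligands that the predictor missed.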